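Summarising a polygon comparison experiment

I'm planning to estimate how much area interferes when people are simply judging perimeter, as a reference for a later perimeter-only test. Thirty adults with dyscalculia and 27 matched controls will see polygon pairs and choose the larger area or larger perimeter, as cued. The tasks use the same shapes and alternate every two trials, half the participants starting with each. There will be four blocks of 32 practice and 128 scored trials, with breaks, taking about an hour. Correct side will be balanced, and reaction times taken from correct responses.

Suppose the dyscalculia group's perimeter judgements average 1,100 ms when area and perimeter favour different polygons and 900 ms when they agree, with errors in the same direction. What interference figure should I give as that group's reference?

You can report 200 ms as the interference during task switching, but it is probably too large as a reference for a perimeter-only test.

The subtraction, 1,100 minus 900 ms, is sound, and the errors argue against a speed-accuracy trade-off. The difficulty is carry-over from judging area. With the task changing every two trials on the same shapes, every perimeter judgement comes only one or two trials after area was the correct thing to attend to. Participants must keep the area rule ready throughout, which usually makes it intrude more than when it is never required.

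Counterbalancing the starting task does not remove this, because both orders involve the same constant switching. Analysing only repeat trials would reduce it, but those trials still belong to a mixed block. The controls switch too, but that cannot correct the dyscalculia group's own figure.

These data cannot tell you how large the excess is. Add a perimeter-only block for both groups before any area judgements, including practice, and use its incongruent minus congruent difference as your reference.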